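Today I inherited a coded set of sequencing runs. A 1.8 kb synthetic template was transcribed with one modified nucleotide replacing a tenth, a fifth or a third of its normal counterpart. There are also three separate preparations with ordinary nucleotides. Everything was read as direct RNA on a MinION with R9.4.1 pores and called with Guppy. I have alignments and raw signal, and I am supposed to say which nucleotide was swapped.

U is the shakiest call in these reads, and overall mismatches can grow fastest there whether the substitute is pseudouridine or a biotinylated C. A methylated A might hardly move the totals. So four pooled curves can show me a dose effect, but they cannot settle identity, even with the baseline removed.

What I need is each position's excess over its own control. I'll take mismatches / (matches + mismatches) in the highest dose and subtract the ordinary preparations' mean at the matching position. Their spread will tell me what depth and difference to trust.

Then I'll sort and inspect 5% from each end, about 90 sites apiece. Which letter is commoner at the top than at the bottom and across the template? That is my candidate, provided it survives different cutoffs and fades in control-only comparisons. I'll look at indels and dwell for support.

This won't tell cytidine analogs apart, and a 2′-O-methyl could fool it. The evidence behind it is slim, so I'll request a known standard too.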